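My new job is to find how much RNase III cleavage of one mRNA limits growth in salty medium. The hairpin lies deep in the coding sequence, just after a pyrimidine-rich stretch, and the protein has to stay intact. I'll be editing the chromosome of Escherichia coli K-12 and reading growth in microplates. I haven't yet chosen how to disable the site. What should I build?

Any replacement sequence might be read by machinery I wasn't aiming at, so that erasing one cue for destruction supplies another. In budding yeast, synonymous changes to such a hairpin can create a splice acceptor. Paired with an upstream donor, it probably sends RNA to decay and makes rescue understate cleavage. My pyrimidine-rich stretch looks like just the setting for that.

But that route needs a spliceosome, and E. coli has none. An acceptor-like motif here can't feed spliceosome-mediated decay, so there is no reason to hunt for junctions, mutate donors or add a deletion allele on that account.

I'll use ordinary synonymous substitutions that break the stem's pairing, keeping codon usage similar. Then I'll confirm by northern blot that cleavage has gone, and measure rescue as growth rate against the parent in independent cultures.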